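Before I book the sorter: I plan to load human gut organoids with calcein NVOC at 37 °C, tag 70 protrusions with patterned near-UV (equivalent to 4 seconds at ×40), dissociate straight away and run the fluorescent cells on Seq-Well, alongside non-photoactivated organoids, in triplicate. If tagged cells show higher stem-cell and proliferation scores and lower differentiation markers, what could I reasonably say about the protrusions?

I'll follow the label from loading to the final scores. The dye enters cells, esterases trap it, and near-UV uncages it. Could it end up in the wrong cells? Light passes through anything above or below the target, and calcein can cross gap junctions, so some neighbours may be tagged. With protrusions standing clear of the body and immediate dissociation, I expect that to be a minority. It would also pull the tagged sample towards the organoid average, weakening your contrast.

Next I wonder which cells get left behind. Dye loading, efflux and survival through dissociation and sorting can vary with cell type, and losing fragile differentiated cells would make a sample look more stem-like. To explain your result, though, that loss would have to be substantial and much greater in the tagged sample. If the non-photoactivated organoids are dye-loaded, dissociated and sorted for live cells in the same way, most of this bias is shared, and they also set your fluorescence gate. Seventy protrusions may leave only tens to a few hundred sequenced cells, as a rough estimate, which suits broad scores better than counting rare types.

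Finally, could the light itself change the RNA? A few seconds of near-UV followed by prompt dissociation might induce some stress transcripts. It is very unlikely to raise stem and cell-cycle programmes together while clearing existing differentiation transcripts, and UV damage would tend to suppress proliferation.

I would therefore take the result at face value and say that the protrusions are enriched for stem-like and proliferating progenitor cells relative to the organoids as a whole, consistent with crypt-like domains. Your comparator includes protrusions too, so it probably understates the difference from the organoid body. I wouldn't claim that every protrusion is alike, or that the scores demonstrate functional self-renewal, but the design supports the enrichment claim and I'd book the sorter.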